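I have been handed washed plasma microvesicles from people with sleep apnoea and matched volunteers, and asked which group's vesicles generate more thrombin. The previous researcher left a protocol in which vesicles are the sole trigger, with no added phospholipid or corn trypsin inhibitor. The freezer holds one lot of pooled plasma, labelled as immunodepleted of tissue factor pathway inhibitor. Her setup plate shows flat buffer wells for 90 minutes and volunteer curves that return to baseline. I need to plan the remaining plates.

These curves arise when vesicles start coagulation and provide a membrane for it, after which thrombin rises and is gradually inactivated. In normal plasma, tissue factor pathway inhibitor holds back that weak start. Low-activity samples then give unfinished curves and scattered duplicates. With such plasma, I would block the inhibitor with antibodies and collect the pool in low-contact-activation tubes to keep blanks quiet.

My plasma has already had the inhibitor removed, though. Antibodies would have little left to block, and the setup plate shows both things I need, which are finished volunteer curves and flat blanks. I can follow the existing protocol.

I will use this lot throughout, including in calibrator wells, and put both groups on every plate in duplicate. After warming for 10 minutes, I will add calcium and substrate and record for 90 minutes, with the usual blanks. I will compare peak thrombin and also report lag time and curve area. My conclusion will concern isolated vesicles in this reagent plasma, since I am not measuring anyone's own clotting.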